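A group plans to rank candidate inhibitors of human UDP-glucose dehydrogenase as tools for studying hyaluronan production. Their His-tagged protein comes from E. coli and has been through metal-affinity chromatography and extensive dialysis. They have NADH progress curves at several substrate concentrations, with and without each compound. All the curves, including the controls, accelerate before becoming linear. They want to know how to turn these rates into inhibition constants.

Each rate reflects the active fraction of enzyme. Inside E. coli, most subunits bind UDP-4-keto-xylose, which stabilizes inactive hexamers and persists through dialysis. Substrates must overcome it, so rates lag and apparent Km rises. Because Ki comes from apparent Km = Km(1 + [I]/Ki), the baseline must be inhibitor-free.

Therefore, wash the column-bound enzyme with glycerol-free 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the 260 nm peak passes. Elute and dialyze. Before ranking compounds, confirm that controls no longer lag and that a boiled aliquot's supernatant has negligible A262.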